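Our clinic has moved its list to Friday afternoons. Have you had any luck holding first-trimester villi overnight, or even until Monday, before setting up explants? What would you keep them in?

Overnight is generally workable, though you may get somewhat less outgrowth. I wouldn't rely on holding until Monday, because the syncytium deteriorates and outgrowth is likely to be poorer and more variable. My first choice would be to plate on Friday and let them attach overnight, which leaves only a short visit on Saturday.

If you do hold them overnight, I'd do it this way:

- Rinse off blood in cold PBS or HBSS and remove clots and decidua as soon as the tissue arrives.
- Leave the villi as branches about 1 cm across, and cut the final tips just before plating to protect the cell columns.
- Keep them at 4°C in 30 to 40 mL of HEPES-buffered DMEM/F12 with penicillin and streptomycin. The HEPES matters because bicarbonate-only medium turns alkaline outside the incubator.
- Wash in fresh medium and plate within about 18 to 24 hours.

To plate on Friday, put 2 to 3 mm tips with visible columns on set collagen I or Matrigel, with just enough medium to keep them moist. Leave them in a well-humidified incubator and gently add warm medium the next morning. If nobody can come in, allow three to four hours for attachment, then barely cover them and leave until Monday, plating extras to allow for floaters. Thawing Matrigel in the fridge on Thursday and preparing gels before the tissue arrives saves much of the evening.

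Should Monday be your only option, first split two or three placentas across Friday, Saturday and Monday setups, with about ten tips each. Compare the proportion growing out and the outgrowth area 72 hours after plating, since villi can look healthy and still fail to grow.

Whichever schedule you choose, keep the delay consistent between donors, and fix or freeze anything for baseline histology or RNA on arrival. For hormone secretion, hypoxia or stress studies, stick to fresh tissue, as cooling and rewarming can alter those readouts.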